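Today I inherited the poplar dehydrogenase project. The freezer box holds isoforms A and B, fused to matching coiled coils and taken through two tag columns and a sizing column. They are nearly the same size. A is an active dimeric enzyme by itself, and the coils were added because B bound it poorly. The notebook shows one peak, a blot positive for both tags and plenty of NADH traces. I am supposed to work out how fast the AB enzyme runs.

My instinct is to divide rate by protein, but A pairs readily with itself and only reluctantly with B. Coils and two columns don't guarantee that AA is gone. A half-and-half mixture would give me the same peak and the same blot.

So I first need the A:B molar ratio, R, from quantitative mass spectrometry on the very pool behind those traces. If it holds only AA and AB, my heterodimer fraction is f = 2/(R + 1). A ratio of 3 would mean only half is AB.

Next I'll run AA in the same assay and solve k_AB = [k_obs − (1 − f) × k_AA]/f, with everything per dimer and the error in f included. I can't even call the raw rate a minimum, since faster AA would inflate it.

That equation assumes the species work independently, so I'd like a mutant that breaks only AA as a check. Replacing EGFR's dimerization arm does this for EGFR/HER2, but I'll have to find my own mutation and recheck composition. Meanwhile, I'll label these rates as preparation activity with an unknown AA contribution.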